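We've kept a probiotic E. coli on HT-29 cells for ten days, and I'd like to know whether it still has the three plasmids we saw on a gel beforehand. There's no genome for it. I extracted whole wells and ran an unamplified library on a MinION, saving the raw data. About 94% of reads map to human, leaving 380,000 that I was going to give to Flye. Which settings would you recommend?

Your input matters more than your settings. Many of those 380,000 reads may be human repeats or junk, which can add imaginary plasmids and break up real ones. Give Flye only reads showing Dam methylation, a bacterial mark absent from HT-29 DNA and readable without your strain's genome.

1. Call 6-methyladenine from the raw data, staying in BAM to preserve MM and ML tags.
2. Subtract T2T-CHM13, including mitochondrial DNA.
3. For every read, find its Dam sites and divide those with probability above 0.8 by those either above 0.8 or below 0.2.
4. Require three such confident sites and a fraction of at least 0.5, then shift the cutoff into the histogram's valley, using human reads as negatives.
5. Calculate coverage from the passing bases and assemble them.

Verify the dam gene, and accept only methylated plasmids without human repeat matches. If one is missing, search the failed reads and do PCR, because site-poor plasmids can be filtered out. This approach has had little testing, so run your original input and a random subset matching the selection's size alongside it.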